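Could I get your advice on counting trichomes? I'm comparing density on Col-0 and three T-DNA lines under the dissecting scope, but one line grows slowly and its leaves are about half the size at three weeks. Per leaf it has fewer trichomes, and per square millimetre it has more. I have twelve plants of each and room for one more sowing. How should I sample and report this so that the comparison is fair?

Compare the same leaf at the same developmental stage, and report number, area and density together. Trichomes form early and spread apart as leaves expand, so your higher density may just reflect smaller leaves.

Use your current plants to find when one leaf, say leaf 5, stops expanding in each line. Then sow twelve of each in randomised positions and sample at that stage. Count the whole upper surface, then flatten and photograph the leaf beside a ruler for area.

Treat each plant as one replicate, compare lines with Col-0 using Dunnett's test, and plot count against area. If the mature leaves remain smaller, add trichomes per hundred epidermal cells, estimated from nail varnish impressions, to separate altered initiation from smaller cells.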